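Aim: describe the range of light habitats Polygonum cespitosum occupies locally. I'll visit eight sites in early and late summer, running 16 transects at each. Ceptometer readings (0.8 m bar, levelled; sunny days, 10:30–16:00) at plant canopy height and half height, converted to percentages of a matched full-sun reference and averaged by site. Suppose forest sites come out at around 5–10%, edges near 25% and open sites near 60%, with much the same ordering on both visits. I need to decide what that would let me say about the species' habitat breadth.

Let's imagine our description proves wrong despite a level bar, matched references and agreement between visits. Working backwards, what could those checks miss?

They cannot tell us whether we measured where the plants grow. If plants at open sites lived only in shaded pockets, transect means would exaggerate their breadth. To erase our contrast, though, they would nearly all need to sit at a sixth or less of their site's mean light. We are measuring at the plants' own canopy height, which already captures shade from taller neighbours, so that is unlikely for transects through the populations. Noting presence at each reading would confirm it.

Next we reach the averaging. The bar smooths small sunflecks, and site means hide gaps and dark patches. That mostly trims the extremes, and it would hardly create a six- to twelvefold contrast on both visits. Half-height readings also include the plants' own shade. If that halved the light, pooling heights would lower a mean by a quarter, which is small beside our contrast. We should still report the heights separately, using canopy height for incoming light.

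So we can say that the species locally occupies a broad range of light habitats, from forest shade at 5–10% of full sun, through edges near 25%, to fairly open sites near 60%, with consistent ordering across the summer. These are sunny-day site means, best shown with their within-site spread. They do not establish tolerance limits, preference or equal performance across habitats.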